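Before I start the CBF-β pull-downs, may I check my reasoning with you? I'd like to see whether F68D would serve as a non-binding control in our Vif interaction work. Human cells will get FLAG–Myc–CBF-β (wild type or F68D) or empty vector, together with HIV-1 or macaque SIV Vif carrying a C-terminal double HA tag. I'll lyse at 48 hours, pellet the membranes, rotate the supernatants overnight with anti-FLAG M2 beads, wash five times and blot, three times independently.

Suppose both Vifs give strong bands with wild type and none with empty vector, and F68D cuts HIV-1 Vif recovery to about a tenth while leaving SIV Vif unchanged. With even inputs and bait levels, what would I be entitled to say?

Let's imagine our conclusion proved wrong and work backwards. Could the double HA tag be doing the binding? Empty vector excludes sticking to the beads. Sticking to CBF-β itself would affect both identically tagged Vifs alike, yet F68D loses only one, so we can dismiss that.

Could HIV-1 Vif have aggregated with F68D and gone into the pellet? Whole-lysate inputs would hide that, but even inputs taken from the cleared supernatant exclude a tenfold loss there.

The step our controls see least is the overnight incubation and washing, when complexes can form or dissociate. A weakened complex might survive in cells yet wash off the beads, and tight SIV binding might mask a modest affinity loss. That stops us converting recovery into affinity, but the selective defect remains. Retained SIV binding also argues against gross misfolding.

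We can say that F68D strongly and selectively impairs association with HIV-1 Vif in this assay, suggesting that the two Vifs depend differently on that residue. It is a suitable binding-deficient control for HIV-1 Vif, with about 10% residual recovery, and is unsuitable as a negative control for this SIV Vif. The pull-down alone doesn't prove direct contact at F68.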